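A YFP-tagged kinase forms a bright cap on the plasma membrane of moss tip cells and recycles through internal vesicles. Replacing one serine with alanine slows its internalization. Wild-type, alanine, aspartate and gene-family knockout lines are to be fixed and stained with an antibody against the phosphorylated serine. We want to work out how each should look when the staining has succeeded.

In any compartment, tag signal is proportional to protein amount, T. Antibody signal is approximately background + k × f × T, where f is the fraction bearing the epitope and k is detection efficiency.

If phosphorylation accompanies departure, the cap has large T but f near zero. The interior has higher f but tiny T. Both can look blank, so untreated wild type is an unreliable positive.

Trapping raises internal T. Therefore, stain with and without brefeldin A, check that YFP accumulates, and measure intensity and colocalization separately in cap and interior.

For aspartate, f equals one everywhere, because phosphatases cannot erase it. Its k may be large or zero, so blot it beside wild-type, phosphatase-treated and alanine proteins. If selectively recognized, it can stain the cap and demonstrate antibody access.

Identically treated alanine and knockout cells estimate background.

Hence, accept runs where mimic staining follows YFP and trapping adds internal signal in wild type but not in negatives, with thresholds from independent runs. Experimental support is narrow, and treatment might itself raise f, so this establishes no mechanism.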